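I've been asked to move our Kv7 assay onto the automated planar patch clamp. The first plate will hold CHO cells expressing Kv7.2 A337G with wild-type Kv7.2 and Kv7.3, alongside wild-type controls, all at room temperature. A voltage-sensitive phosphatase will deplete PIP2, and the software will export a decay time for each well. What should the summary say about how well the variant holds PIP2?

Decay times alone would make A337G look like a tight binder, since these channels lose current slowly despite needing more PIP2. My plate therefore needs both genotypes with and without the PIP2-synthesizing enzyme PIP5K. I'll export unnormalized pA/pF at +40 mV and confirm that the enzyme raises wild-type current. Decay (+100 mV, 10 seconds) and recovery (−20 mV, 30 seconds) get their own columns. If the variant decays slowly, starts low and catches up with PIP5K, I'll report a greater PIP2 requirement with a slowed response, and assign no affinity rank.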